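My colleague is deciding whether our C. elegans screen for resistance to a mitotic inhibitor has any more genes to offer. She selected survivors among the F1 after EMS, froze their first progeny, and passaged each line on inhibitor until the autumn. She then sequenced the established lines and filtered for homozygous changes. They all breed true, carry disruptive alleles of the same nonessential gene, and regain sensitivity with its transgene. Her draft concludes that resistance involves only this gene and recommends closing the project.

The gene count is premature, because it describes what remained after passaging. Disruptive alleles and rescue suggest recessive loss of function, but the founders were selected as heterozygotes. Some may have survived through a second heterozygous mutation in the same complex or pathway. Once the shared gene's allele became homozygous and sufficient, partners with dead or sterile homozygotes could disappear. Different founding pairs would then all look like the same single gene.

She should sequence the frozen first progeny with the parent and keep heterozygous protein-altering and splice calls, including low-fraction changes in essential genes. She should also recreate the leading alleles and test them in one and two copies. Any allele that reproduces its founder's survival in one copy needs no partner search.

For the remaining lines, she should map, try RNAi against every candidate in wild type on inhibitor, and compare plenty of double and single heterozygotes at the screening concentration. Failed RNAi does not eliminate a candidate. Little evidence exists on how commonly partners vanish, so the recount should rest on these crosses.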